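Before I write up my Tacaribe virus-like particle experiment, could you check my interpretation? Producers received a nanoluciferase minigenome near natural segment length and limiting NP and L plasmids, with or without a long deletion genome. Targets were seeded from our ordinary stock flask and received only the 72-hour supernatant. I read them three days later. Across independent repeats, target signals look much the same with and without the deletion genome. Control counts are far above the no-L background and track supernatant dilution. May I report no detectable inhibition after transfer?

Calculate the usual ratio to control for each repeat, and if the ratios cluster around one, report no detectable inhibition. Such a result can mislead when targets overexpress nucleoprotein and polymerase, because the extra machinery can conceal interference. Your targets came from the stock flask and received only supernatant, so that cause is absent and the ordinary reading applies.

1. Average the technical wells for each condition within each repeat. Treat independent producer transfections as your replicates, since wells fed from one supernatant share the same particle preparation.
2. For every repeat, divide the target signal with the deletion genome by the target signal without it. Keep each value paired with its own control so that differences in overall brightness between days cancel.
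3. Take the logarithm of each ratio and calculate the mean and standard deviation, s. For n repeats, the 95% confidence interval is the mean ± t × s/√n, using the two-sided t value for n − 1 degrees of freedom. Transform the mean and both limits back to the ratio scale.
4. Plot the individual ratios and the interval against a line at one. The lower limit shows how much inhibition remains compatible with your data. If the interval is wide, say that a modest effect cannot be excluded.
5. Show the no-L background and dilution series you already have. They establish that the signal depends on polymerase activity and that the targets would have registered a substantial fall in input.
6. State the target preparation, minigenome length, producer plasmid amounts and timing, and confine the conclusion to this construct under those conditions.

If the interval includes one, you can write, "The deletion genome did not detectably reduce reporter activity in target cells 72 hours after transfer." That is plausible for a long deletion genome, and you do not need another target condition to support it.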